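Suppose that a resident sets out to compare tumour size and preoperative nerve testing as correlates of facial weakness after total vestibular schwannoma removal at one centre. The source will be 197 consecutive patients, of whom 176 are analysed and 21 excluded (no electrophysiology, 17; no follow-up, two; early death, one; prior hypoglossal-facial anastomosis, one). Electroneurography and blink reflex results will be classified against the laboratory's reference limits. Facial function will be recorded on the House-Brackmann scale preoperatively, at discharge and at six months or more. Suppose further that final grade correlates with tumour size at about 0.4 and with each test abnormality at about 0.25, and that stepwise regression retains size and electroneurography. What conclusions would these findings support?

The first place information is lost is between the 197 patients and the 176 analysed. The 17 without electrophysiology could have been urgent cases with large tumours, but total exclusions are only about 11%, and just three concern missing outcomes. To erase these correlations, the missing patients would need to run strongly against the trend, for example by having large tumours and consistently excellent results. Losing some severe cases would more likely weaken the correlations slightly. A table comparing included and excluded patients is enough.

Next, the nerve tests are reduced to normal or abnormal, which discards severity. A correlation of 0.25 might correspond to roughly 0.3–0.35 for the underlying measurement. That doesn't undermine the association, but it limits the ranking. The approximate 95% intervals, 0.27–0.52 for size and 0.11–0.38 for each test, also leave size's lead suggestive rather than secure.

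Finally, the regression credits shared information to whichever variable enters first. Both tests examine the same nerve, so blink reflex could drop out by a narrow margin without being uninformative. Electroneurography may also partly reflect weakness already visible before surgery, although most such patients have normal or nearly normal faces. Including the recorded preoperative grade would show whether it adds to the bedside examination.

The findings support the straightforward conclusion that larger tumours and abnormal preoperative tests are associated with worse facial function at six months or more after total removal at this centre. Size is the strongest observed correlate, and electroneurography appears to add some information beyond it. The associations are modest, with size accounting for roughly 16% of the variation and each test alone about 6%. They can inform counselling about risk, but do not establish accurate individual prediction or show that testing improves outcomes.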